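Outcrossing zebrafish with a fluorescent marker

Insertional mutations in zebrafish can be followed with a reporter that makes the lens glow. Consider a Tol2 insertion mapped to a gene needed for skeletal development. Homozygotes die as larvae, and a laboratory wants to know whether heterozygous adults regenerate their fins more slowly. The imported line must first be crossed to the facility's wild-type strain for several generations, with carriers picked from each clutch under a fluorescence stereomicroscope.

The customary practice is to raise the brightest larvae and confirm that an incross yields the expected deaths. Both checks can pass after the mutation has been lost. Reporter output varies with genomic position and copy number, so a bright, unmapped insertion may conceal a dim one in the gene of interest. Outcrossing separates them, and each may be lethal when homozygous. Raising all glowing larvae together merely produces a mixed population.

Instead, establish a family from every brightness class and let DNA identify the right one. Prepare a junction assay, with one primer in the element and its partner in the neighbouring gene. Accompany it with a reporter-only assay and a genomic control, and test the imported line and the facility strain in parallel.

In every generation, view larvae at the same stage under fixed illumination. Rear each class apart, taking particular care to save the dimmest. Breed the adults individually and genotype their fin clips. Fish that amplify the reporter but not the junction have an insertion at another site. If none has the junction, go back to the imported fish. Since a junction-positive animal can harbour both copies, outcross until its fluorescent descendants are uniform, and verify them once more.

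Only then compare transcript levels and regeneration with those of non-carrier siblings, retaining the other insertion as an extra control. A true heterozygote may lack only about a quarter of its transcript, which is less than half a qPCR cycle, so use ample biological replication. A mistaken line can even show increased expression, and this should prompt genotyping before any theory of compensation.

The reasoning is borrowed from a single Drosophila stock, jeb[k05644], whose intended allele gives orange eyes and whose extra insertion gives red. It does not imply that dim fish are usually correct. Insertions that lie close together or glow equally must be excluded by mapping or by measuring copy number.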